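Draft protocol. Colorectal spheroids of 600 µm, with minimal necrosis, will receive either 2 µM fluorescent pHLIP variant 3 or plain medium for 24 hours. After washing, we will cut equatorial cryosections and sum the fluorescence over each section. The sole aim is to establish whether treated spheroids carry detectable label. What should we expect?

Comments. Long exposure to a retained probe can put the strongest signal far from its source. With this treatment, the core outshines a moderate nonspecific rim and a trough at roughly 50-100 µm, probably because inserted peptide accumulates. That matters when a conclusion depends on where the label sits or why it binds.

Yours depends on neither. Rim and core both add to the sum, so treated sections should exceed untreated ones whichever zone is brighter. Proceed as drafted.

1. Wash, fix and section both groups alike.
2. Image them with identical settings.
3. Sum each section's fluorescence and compare the groups.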